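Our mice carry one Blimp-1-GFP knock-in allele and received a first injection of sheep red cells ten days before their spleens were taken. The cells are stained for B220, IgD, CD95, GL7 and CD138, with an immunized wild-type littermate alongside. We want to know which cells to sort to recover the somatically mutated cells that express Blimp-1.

The gates follow from each cell's history. A germinal center cell acquires mutations while GL7-positive. As it becomes a plasma cell, Blimp-1 rises and GL7 apparently falls, but the mutations remain. Mutated cells should therefore run from GL7-positive GFP-dim, through GL7-positive bright, to GL7-low bright. Requiring GL7 cuts off that last stage.

Probable extrafollicular cells also express Blimp-1, but are mostly germline. They appear as GL7-negative dim cells, so ignoring GL7 fails too. Where GL7 is low, brightness must decide.

Gate B220-positive, IgD-low, CD95-positive cells and plot GL7 against GFP. Set the GFP threshold on wild-type germinal center cells, and divide dim from bright near where CD138 appears. Collect the three stages above. Reject GL7-negative dim cells and conventional B220-intermediate, CD138-positive plasma cells, which are mostly unmutated this early.

This history is inferred from mutations, and evidence on the rejected dim cells is thin. Sequence a few cells from kept and rejected fractions, retaining those in which most cells exceed the background error of follicular B cells.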